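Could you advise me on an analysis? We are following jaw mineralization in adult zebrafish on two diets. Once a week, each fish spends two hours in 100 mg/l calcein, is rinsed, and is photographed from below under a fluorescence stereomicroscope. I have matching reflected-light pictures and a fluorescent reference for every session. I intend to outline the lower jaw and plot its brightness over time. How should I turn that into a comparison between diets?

Change the outline first, because it includes skin that takes up calcein. Each side of the jaw carries a disc and a row of breeding tubercles, small spikes whose dead, keratinized caps admit the dye. Shedding removes that signal within a day, and staining returns after 7–14 days. Your curves could therefore fall and rise while the bone stays unchanged, even after background subtraction.

1. Align each fish's pictures and mark the tubercles in reflected light and fluorescence, in both sexes.
2. Exclude every position that held a tubercle in any week, stained or not, with a margin reaching to where the glow fades.
3. Choose a bone region by landmarks and a background region, both outside the exclusion.
4. Calculate F = (mean bone − mean background) / mean reference, and compare the diets using each fish's trajectory.

Plot tubercle brightness separately, and suspect contamination if F follows it. This correction is inferred from anatomy and the size of the bias is uncertain, so check your endpoint against micro-CT or histology.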